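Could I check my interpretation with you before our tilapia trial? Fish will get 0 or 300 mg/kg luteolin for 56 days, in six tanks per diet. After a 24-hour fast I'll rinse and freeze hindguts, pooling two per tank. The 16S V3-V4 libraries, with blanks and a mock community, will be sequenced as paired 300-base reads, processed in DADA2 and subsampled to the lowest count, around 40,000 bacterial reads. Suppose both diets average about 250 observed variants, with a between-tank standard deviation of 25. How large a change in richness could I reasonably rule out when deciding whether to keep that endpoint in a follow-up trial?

My first thought is whether 40,000 reads could miss enough taxa to hide a diet effect. With about 250 variants, though, you have an average of 160 reads per variant. Abundances will be very uneven, but even one at 0.02% should yield about eight reads. You'll miss some of the very rarest, but both diets are read to the same depth, so this is adequate for comparing observed richness.

Your precision really comes down to variation between tanks. With six per diet, the standard error of the difference is 25 × √(2/6), or 14.4 variants. Multiplying by 2.23, the t value for ten degrees of freedom, gives a 95% interval of about ±32 around your observed difference of zero. For planning, the same design would have 80% power for a true difference of roughly 45 variants.

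So you could reasonably rule out a change larger than about 32 variants, or 13%, in either direction. Drop richness as a main endpoint unless a smaller change would matter to you.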